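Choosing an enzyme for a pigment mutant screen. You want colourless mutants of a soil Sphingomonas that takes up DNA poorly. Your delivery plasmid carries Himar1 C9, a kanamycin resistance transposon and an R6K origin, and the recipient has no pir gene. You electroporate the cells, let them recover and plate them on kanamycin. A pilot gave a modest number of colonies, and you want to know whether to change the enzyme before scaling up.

Keep C9 and scale up. A weaker enzyme such as Himar1 E137K helps when transposase and transposon must persist on one replicating plasmid and C9 transformants fail or decline, probably because leaky expression destroys the donor or disrupts essential genes. Your R6K plasmid cannot replicate without pir, so it is a suicide vector and there is no donor strain to maintain. High activity improves the chance of an insertion before the DNA disappears. Pool independent electroporations, screen for colourless colonies and map their insertions as usual.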